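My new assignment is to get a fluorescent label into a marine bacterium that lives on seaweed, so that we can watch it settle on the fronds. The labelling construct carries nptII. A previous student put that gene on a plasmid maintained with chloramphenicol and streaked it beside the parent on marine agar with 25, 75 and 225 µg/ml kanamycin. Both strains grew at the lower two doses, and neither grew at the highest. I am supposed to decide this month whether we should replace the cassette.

What do those plates establish? They show that nptII gave no advantage at three kanamycin doses on marine agar. Its enzyme also inactivates neomycin, paromomycin and G418, and nobody has tried those or any liquid culture. That is the largest gap, and I should close it before replacing anything. I have no evidence that an analogue will work in this isolate, so I need a direct comparison.

1. I will keep the chloramphenicol-maintained test plasmid and check that nptII has a promoter that is strong in this host.

2. I will order the three related drugs and run them alongside kanamycin.

3. Each gets a separate titration, with parent and marked cells sharing every plate on opposite sides. I will begin at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml and extend upward in small steps if the parent survives. Salty media often weaken aminoglycosides, so that may well be necessary.

4. I will note the lowest dose that leaves the parent's side bare and the highest at which marked cells grow. Those are the limits for selection. Both strains stopped at 225 with kanamycin, so I will fill in 100, 125, 150, 175 and 200, where a narrow window could be hiding.

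5. I will repeat all four drugs in marine broth. The best condition for growing an inoculum may differ from the best for picking colonies.

6. Because a thick streak can flatter a marker, I will spread newly transformed cells and a no-DNA sample at the chosen dose, then test colonies for the plasmid.

7. My report will give separate agar and broth conclusions for each drug.

If nothing separates the strains, I will try a different kanamycin resistance gene. Until then, the verdict on nptII stays open.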